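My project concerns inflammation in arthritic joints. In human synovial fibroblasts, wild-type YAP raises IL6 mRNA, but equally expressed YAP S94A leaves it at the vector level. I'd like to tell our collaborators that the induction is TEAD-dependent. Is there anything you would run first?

Yes, deplete TEAD itself. S94A also weakens SRF association and, in mammary cells, can abolish IL6 induction that TEAD depletion increases. Whether fibroblasts behave similarly needs testing.

Silence the expressed TEAD paralogs together in vector and wild-type YAP cells, alongside control shRNA. Confirm that the cells stay healthy and CYR61 and ANKRD1 drop. Divide the YAP-minus-vector IL6 difference under knockdown by that under control. A ratio near zero supports dependence, whereas about one or more argues against it. For now, tell them only that the mutated region matters.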